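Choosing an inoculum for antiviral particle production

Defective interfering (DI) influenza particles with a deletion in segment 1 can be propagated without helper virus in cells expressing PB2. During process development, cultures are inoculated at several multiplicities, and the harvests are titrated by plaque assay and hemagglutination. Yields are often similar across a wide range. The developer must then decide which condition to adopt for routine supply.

The decision should rest on measured interference. Complementation makes the DI segment dispensable, so both titrations can count particles that lack it. These probably multiply at very low multiplicity, where co-infection seldom restores the segment during early rounds. A normal yield can thus conceal a more than tenfold loss of suppression.

Tenfold steps from 0.1 to 0.0001 PFU per cell are screened, and each culture is harvested at its plaque titer maximum. Released DI RNA is measured by replicated, junction-specific RT-qPCR and divided by the mean copy number of segments 5 and 8. A declining quotient with concordant references points to segment loss. RT-PCR of all segments checks for additional deletions.

Each harvest is then tested in non-complementing cells against a challenge multiplicity of about 0.01, since heavy challenge masks differences. Progeny are also plaqued on non-complementing cells. The strongest inhibitor is selected, with RNA content and titer as corroboration.

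A production multiplicity of 0.01 is a provisional starting value from narrow evidence and needs retesting with each seed or scale. This reasoning does not extend to helper-dependent production or to segments that remain essential.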